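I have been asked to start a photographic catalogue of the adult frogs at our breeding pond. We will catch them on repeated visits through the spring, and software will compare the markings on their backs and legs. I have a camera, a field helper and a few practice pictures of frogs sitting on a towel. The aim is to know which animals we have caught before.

My towel pictures will not do. Folded legs conceal markings, and even on a dried frog in shade, bumps and muscles cast shadows that software mistakes for pattern. Water removes most of that shading and the shine, but a swimming frog keeps changing posture. So my helper will hold each rinsed frog by the ankles, briefly submerged in a plain tub of shallow, clean water, easing the legs back without twisting or fully straightening them. I will shoot squarely from above through still, shaded water, without flash. Outdoor performance is uncertain, so I will check that known recaptures rank first.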